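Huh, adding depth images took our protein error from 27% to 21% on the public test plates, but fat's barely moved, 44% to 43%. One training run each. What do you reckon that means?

My guess is that depth is improving portion size, which helps protein because it mostly comes in visible pieces such as meat and eggs. Fat often comes from oil, butter and dressing, which add almost no volume. With one run each, though, the six-point gain is only promising, and the one-point change could easily be noise.

I'd check in this order:

1. Scan the labels in every split for impossible ingredient weights or mismatched totals. Even in a public dataset, a few inflated weights for a fatty ingredient can raise both models' fat error while barely affecting protein. Fix any clear recording errors, rescore the same predictions and report both versions.
2. Compare total mass error in your existing predictions, if you output it. If mass improves while fat per gram stays wrong, that supports the portion explanation.
3. Look at fat error in grams. If you average per-plate percentages, nearly fat-free plates can dominate and conceal a gain.
4. Train three to five seeds per version with the same split and settings. Believe the protein gain if it clearly exceeds the spread between seeds, and bootstrap the paired differences by dish for test-set uncertainty.
5. Inspect the 20 worst fat predictions. Dressed salads and fried dishes suggest hidden fat, while ingredient lists that contradict the photo suggest label errors. A large miss alone never justifies dropping a plate.

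If hidden fat is the problem, try supplying cooking method or added oil as an input. Feeding in the true ingredient names first will show roughly how much there is to gain. If you must use images alone, keep depth and report fat with wider uncertainty.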